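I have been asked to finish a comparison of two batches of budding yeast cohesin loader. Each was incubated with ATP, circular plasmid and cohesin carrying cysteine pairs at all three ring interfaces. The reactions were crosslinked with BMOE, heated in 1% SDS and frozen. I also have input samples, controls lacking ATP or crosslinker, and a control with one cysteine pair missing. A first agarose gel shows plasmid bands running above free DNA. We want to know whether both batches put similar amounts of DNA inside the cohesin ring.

Most people would start by measuring the shifted DNA as a fraction of each lane. Before I do that, I should ask whether anything besides the main ring could be holding those circles.

In a native bead pull-down, something could. Before hydrolysis, cohesin and its loader enclose DNA in a channel between the loader and Smc3. That enclosure outlasts cold salt washes and lets linear DNA escape, so it can be mistaken for completed loading unless a prolonged warm salt incubation removes it.

But that channel depends on folded proteins staying together, and these samples were heated in SDS. The loader's grip is gone. What holds a plasmid now is a covalently closed ring of Smc1, Smc3 and kleisin. A warm salt treatment would have nothing left to remove, so I will do the ordinary analysis.

1. I will thaw all the samples together and run equal portions on one agarose gel, keeping SDS in the samples and including the inputs.
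2. I will check on a protein gel that the fully crosslinked ring formed equally well with both batches. Unequal crosslinking would look like unequal loading.
3. I will confirm that the shifted bands depend on the crosslinker and on having all three cysteine pairs. That ties the shift to closure of the ring.
4. I will image below saturation, subtract the local background, and calculate shifted DNA divided by the sum of shifted and free DNA.
5. I will compare each batch with its no-ATP control, and then compare the batches at matched loader concentration and reaction time.
6. I will repeat with independent reactions before trusting a small difference, including an early time point in case both reactions have plateaued.

Crosslinking is incomplete, so the absolute fractions will understate entrapment. If its efficiency matches, the shifted fraction is a fair way to compare the batches.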